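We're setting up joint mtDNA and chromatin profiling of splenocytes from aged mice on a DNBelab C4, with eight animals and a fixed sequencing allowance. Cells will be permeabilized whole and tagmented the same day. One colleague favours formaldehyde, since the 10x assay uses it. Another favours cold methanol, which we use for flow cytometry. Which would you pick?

Best answer: The first option earned its reputation on a different machine. Fixatives that covalently join molecules leave obstacles on the template, and reaction systems needn't be equally good at getting past them.

Formaldehyde makes such links, whereas methanol precipitates proteins without them. That may be why formaldehyde does poorly on C4, where cell lines give under a fifth mitochondrial fragments. With your reads capped, a similar shortfall would make old mice seem to carry fewer mutations than they do.

Pick methanol. Direct comparisons are scarce, but on C4 it improves both the mitochondrial share and transcription start site enrichment, and spleen should give about half mtDNA. Use 1 mL of precooled absolute methanol for 10 minutes on ice. Pellet at 300 × g for 5 minutes at 4°C, and wash gently in cold PBS before permeabilizing.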